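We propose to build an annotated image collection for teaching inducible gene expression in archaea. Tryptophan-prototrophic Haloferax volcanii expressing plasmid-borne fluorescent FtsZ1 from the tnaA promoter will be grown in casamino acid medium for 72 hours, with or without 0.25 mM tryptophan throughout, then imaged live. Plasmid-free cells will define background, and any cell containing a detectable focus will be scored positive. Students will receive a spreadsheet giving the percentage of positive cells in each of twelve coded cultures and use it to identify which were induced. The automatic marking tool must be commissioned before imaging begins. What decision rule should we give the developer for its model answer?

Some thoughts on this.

The tempting rule is that cultures with a high percentage of positive cells were induced. That requires uninduced cells to stay below detection and induced cells to remain above it at 72 hours.

Casamino acids should contribute little tryptophan, because acid hydrolysis destroys it. These cells make their own, however, and although tnaA is strongly regulated, I wouldn't assume zero expression from a plasmid present in several copies. The reporter matters here, since tagged FtsZ1 assembles with the native protein at the division site. A small basal supply that would be invisible as diffuse fluorescence can be gathered into a detectable spot or ring. Plasmid-free cells account for autofluorescence but cannot reveal that leak, and your scoring gives a faint focus the same weight as a brilliant one.

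The inducer is also a nutrient. Cells can incorporate tryptophan and degrade it with tryptophanase, so a starting dose of 0.25 mM may dwindle over three days. Entry into stationary phase may alter ring frequency as well. Neither change is likely to sharpen the distinction, and replenishing tryptophan would leave the basal foci in place.

I therefore think it more likely than not that both groups will contain many positive cells, with percentages too close to classify reliably. Induction should show more clearly in brightness, which the spreadsheet discards.

Tell the developer that the model answer for percentages alone is "induction status cannot be reliably determined", with no fixed cutoff. To retain the identification exercise, add median background-subtracted fluorescence per cell at fixed imaging settings, expecting induced cultures to be brighter. Leave that threshold editable, and activate it only once known induced and uninduced cultures separate at 72 hours.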